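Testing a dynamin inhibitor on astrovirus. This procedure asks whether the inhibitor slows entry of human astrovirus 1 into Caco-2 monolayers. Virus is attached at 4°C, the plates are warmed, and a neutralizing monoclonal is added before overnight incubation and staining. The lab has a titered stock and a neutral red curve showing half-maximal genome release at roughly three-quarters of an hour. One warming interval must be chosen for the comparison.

Most people would warm for half an hour or less, reasoning that virus must be inside before it uncoats. However, half-escape from antibody can come later than half-maximal genome release. Expect around an hour with a monoclonal and perhaps double that with serum. These estimates rest on very few reagents, so measure yours.

1. Fix the antibody dilution, exposure time and temperature, because the stopping conditions help determine the answer.
2. Add antibody to unwarmed wells. Expect essentially no foci, since survivors suggest incomplete neutralization or accidental warming.
3. With vehicle alone, add antibody after 30, 60, 120, 180 and 240 minutes. This finds the useful range without consuming inhibitor.
4. Divide each count by its antibody-free partner and interpolate the time giving 0.5. Sample earlier if the first warmed point exceeds that, and later if counts keep climbing, so the crossing is properly located.
5. Test the inhibitor at that time, when controls have enough foci to reveal a decrease.
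6. Normalize each treatment to its own antibody-free wells, so that general losses of infection are not mistaken for delay. Slower entry lowers this fraction.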